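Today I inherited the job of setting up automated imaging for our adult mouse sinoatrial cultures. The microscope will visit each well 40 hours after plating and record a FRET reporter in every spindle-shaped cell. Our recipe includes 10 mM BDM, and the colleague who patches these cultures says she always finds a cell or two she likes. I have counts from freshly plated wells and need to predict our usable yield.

I cannot carry those starting counts forward. Patching can succeed on a few survivors, whereas my yield depends on the whole well. BDM quiets the cells, but I expect them to lose length and turn round over 40 hours as though nothing had been added.

The main fix is to order (S)-nitro-blebbistatin and use it at 20 µM from plating, washing it out before recording. It should hold both length and spindle abundance. The ordinary compound, at roughly 6.5 µM, would hold length but cost some spindles and contaminate the FRET signal.

Since other groups report mixed outcomes, I need our own numbers. I will distribute about three isolations across the new drug, BDM and untreated wells, then have the stage sample random wide fields initially and at 40 hours. For each, I will log total cells, the percentage of that total still elongated, and midline lengths with rounded cells included. The totals will reveal detachment. The final spindle counts and their variability will determine my yield estimate.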